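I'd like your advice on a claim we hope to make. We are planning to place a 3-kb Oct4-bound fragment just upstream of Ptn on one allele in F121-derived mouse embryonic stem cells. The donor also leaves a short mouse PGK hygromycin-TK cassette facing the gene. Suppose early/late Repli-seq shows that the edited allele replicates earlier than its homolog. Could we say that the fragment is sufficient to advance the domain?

That claim would credit your fragment with something the marker does unaided. In this position and orientation, a short mouse PGK cassette advances timing. The untouched homolog lacks both marker and fragment, so it cannot separate their effects.

Change the donor to human PGK, which causes no detectable advance there with a 2.0-kb hygromycin-TK unit and a polyA signal. Expression is lower, but you can select in 350 µg/mL hygromycin. CAG is no substitute, as it also advances the domain. Preserve the polyA signal, since even human PGK advances timing when it drives all 96 kb of Ptn.

Alongside the fragment lines, derive two independent clones containing the new cassette alone. Profile these and parental cells, comparing allelic log2(early/late) in 50-kb windows after subtracting the natural difference between homologs. Should your cassette-only clones shift beyond replicate variation, try removing the marker and repeat the measurement. Otherwise, use them as the baseline, and make your claim only if adding the fragment gives a reproducible advance.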